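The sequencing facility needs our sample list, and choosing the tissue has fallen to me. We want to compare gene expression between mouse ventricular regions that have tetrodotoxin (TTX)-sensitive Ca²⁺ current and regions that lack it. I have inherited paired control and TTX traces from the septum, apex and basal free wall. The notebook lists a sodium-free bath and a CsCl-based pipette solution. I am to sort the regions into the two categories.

I cannot put any region in the "lacking" category from these files. Pipette Cs⁺ exits through Na⁺ channels, so control minus TTX contains outward Cs⁺ current as well as inward Ca²⁺ current. The apex can look empty despite admitting Ca²⁺, and we would be sequencing to explain a false absence.

Before submitting tissue, I need fresh recordings with an internal cation that cannot pass, which also rules out K⁺. I will use 150 mM N-methyl-D-glucamine, 4 mM Mg-ATP and 5 mM EGTA, titrated with HCl to pH 7.3, and a bath free of permeant monovalent cations. For every region, I will hold at −100 mV, test −90 through −25 mV, subtract the sweeps taken in at least 10 µM TTX and express the remainder per picofarad.

This fix has little testing behind it, confined to septum and apex, so I will check each cell for lingering outward current. If all regions show influx, our design should compare larger with smaller currents. Even then, size alone will not prove that different channels are expressed.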